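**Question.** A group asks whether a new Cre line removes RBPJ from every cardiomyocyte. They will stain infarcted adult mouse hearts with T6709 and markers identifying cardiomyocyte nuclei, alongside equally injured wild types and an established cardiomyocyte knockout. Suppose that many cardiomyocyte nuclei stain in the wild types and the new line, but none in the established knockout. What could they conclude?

**Model answer.** Nonspecific staining of damaged tissue is the obvious objection, but the negative, equally injured knockout answers it. There remains the use of one selective reagent to look for a target with several forms, which produces undercounts. Short PCR targets similarly undercount papillomavirus integration by missing breaks outside the stretch they cover.

T6709 appears to favour Notch-activated RBPJ and can miss the protein in resting heart, so demonstrating absence there calls for a total-RBPJ antibody such as D10A4. Reports conflict, and its performance here should be read from the controls already included.

This conclusion, however, rests on positive nuclei. Overlooked protein could only add to the cells retaining RBPJ, and those already seen are enough to answer the question. No further stain is needed to conclude that the new line leaves RBPJ in some cardiomyocytes.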